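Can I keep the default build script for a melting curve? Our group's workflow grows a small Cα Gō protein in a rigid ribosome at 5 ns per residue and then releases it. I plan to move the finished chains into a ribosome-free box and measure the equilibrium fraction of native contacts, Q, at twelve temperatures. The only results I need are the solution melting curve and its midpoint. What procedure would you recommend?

A hurried synthesis run would mislead you if you used it to say how much structure forms on the ribosome. Gō chains that grow too fast in a rigid tunnel have inflated Q during synthesis. For that kind of question, a small model that refolds in about 300 ns should normally get 100 ns per residue.

You are measuring only the released, full-length protein at equilibrium. Its distribution of conformations is set by the energy function and temperature, regardless of growth history. The script merely supplies starting coordinates, so the ordinary procedure applies.

1. Calibrate the model by scaling its contact energy and dihedral barriers together to reproduce the experimental folding free energy at your reference temperature. This deserves your attention because stability directly affects the melting midpoint.

2. Build several independent chains at 5 ns per residue, let them leave the tunnel, and transfer them to the ribosome-free box.

3. Equilibrate copies at each of your twelve temperatures. Discard this period along with all frames from growth and release, just as you would discard any other preparation.

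4. Collect production data, running long enough to see repeated folding and unfolding near the transition. As in any equilibrium calculation, independent runs and successive blocks of a run should give consistent averages.

5. Calculate mean Q at each temperature, with error bars from the independent runs, and plot the melting curve.

6. Use the minimum between the folded and unfolded peaks of the Q distribution to separate the two states. Take the midpoint as the temperature at which they are equally populated.

Slower synthesis would lead to the same equilibrium curve, so a comparison of growth rates would add nothing to your result. Keep the default script and spend the computer time on sampling near the transition.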